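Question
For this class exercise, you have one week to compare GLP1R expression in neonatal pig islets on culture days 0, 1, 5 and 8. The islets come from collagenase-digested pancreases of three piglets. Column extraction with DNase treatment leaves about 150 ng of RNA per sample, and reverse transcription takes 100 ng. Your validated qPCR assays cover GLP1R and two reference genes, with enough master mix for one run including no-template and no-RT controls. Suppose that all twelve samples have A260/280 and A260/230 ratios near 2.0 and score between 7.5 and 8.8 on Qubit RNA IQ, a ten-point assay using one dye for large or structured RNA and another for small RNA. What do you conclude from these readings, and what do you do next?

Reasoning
Your final number will be GLP1R signal relative to two reference genes. It reflects expression only if the three transcripts survive and are copied in similar proportions on every culture day, so consider what could disturb that.

Carried-over salts or protein could inhibit reverse transcription, but ratios near 2.0 make that unlikely. Genomic DNA could add signal, but you have DNase treatment and no-RT controls. Neither needs more work.

Degradation is harder to dismiss. From general knowledge, pancreas is rich in RNase, and fresh neonatal islet preparations contain much acinar tissue that disappears during culture. Days 0 and 1 could therefore be more damaged than days 5 and 8 in all three piglets. Because transcripts and assays differ in their sensitivity to breakage, normalisation might leave a reproducible but false time course.

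Do the IQ scores exclude this? They come from the relative binding of two dyes, one of which responds to large or structured RNA. Ribosomal RNA dominates the sample, and it can be cut many times while its fragments remain folded and still bind that dye. The score could thus stay high as the molecules get shorter. Absorbance would barely change either. You can conclude that the RNA is clean and probably not reduced to tiny pieces, but comparable integrity remains unproven.

Could the qPCR itself settle it? Later reference Cq values on day 0 might mean damage, but they might also reflect the changing cell mixture, and you would have spent your only run.

I am fairly confident that the readings leave this risk open, though your RNA may prove sound. You have about 50 ng spare per sample, too little for an ordinary gel but ample for high-sensitivity capillary electrophoresis. Before reverse transcription, run a few nanograms of all twelve on a Bioanalyzer Pico chip or equivalent, and compare ribosomal peaks and smearing across days. If they are similarly intact, run the qPCR. If the early samples are degraded, restrict your expression comparison to days of comparable integrity.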